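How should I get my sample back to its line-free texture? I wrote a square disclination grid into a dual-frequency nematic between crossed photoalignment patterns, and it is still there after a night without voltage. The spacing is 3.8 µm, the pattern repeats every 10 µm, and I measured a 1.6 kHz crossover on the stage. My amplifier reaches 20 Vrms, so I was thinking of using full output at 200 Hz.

Turn the amplifier down to 8 Vrms and begin at 5 kHz. Keeping that amplitude, lower the frequency steadily to 1 kHz over about half a minute. Around 1.6 kHz, look for strong director fluctuations and lines coming apart. That passage matters most. Your grid is metastable, and jumping to 200 Hz, even at full output, can reorient the bulk without carrying the cell over the barrier to the other texture. Some of the grid may then reappear.

After the sweep, stay between 100 Hz and 1 kHz until the sample is mainly vertical with no lines, and then turn it off. Should lines outlast the sweep, try a slower pass or slightly more voltage. Keep the range wide, as a warming sample has a rising crossover.

Let the texture settle before judging it, and take the polarizers out for a second look. Occasional domain boundaries are normal, while surviving squares mean incomplete erasure. The timing is only a first guess and the success rate is unknown, so confirm it over several write and erase cycles.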